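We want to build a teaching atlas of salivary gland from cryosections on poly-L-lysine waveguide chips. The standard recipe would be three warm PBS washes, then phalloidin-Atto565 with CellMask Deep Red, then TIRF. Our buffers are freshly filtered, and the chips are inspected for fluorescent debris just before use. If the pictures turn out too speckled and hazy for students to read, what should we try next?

Best answer: Most people would suspect dirt, but filtered buffers and inspected chips make that unlikely. I would look at the two labels being applied to one specimen. A stain that is clean by itself may leave deposits in company, and when only a thin layer above the support is lit, anything on that support competes with the tissue.

In your system, speckles and haze would probably be separate problems. Phalloidin used with CellMask leaves dense bright spots on the waveguide, by an unknown mechanism, and students could learn them as actin granules. The haze comes from membrane dye binding the chip, which it does without phalloidin.

Since the spots depend on the pairing, take the stains apart. Switching to Atto647N won't help, and blocking or reversing the order is unproven. Collect consecutive sections on two chips that never share liquid. Stain one with phalloidin at about 1:100 and the other with CellMask at 1:2,000, for 15 minutes at room temperature. Wash, add Sytox Green at 1:500 for 10 minutes, and wash again. The nuclei will let students match the panels side by side.

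For the haze, send light through the membrane chip's waveguide until the empty areas stop dimming, and then take your pictures. The remaining tissue signal generally holds for over five minutes.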